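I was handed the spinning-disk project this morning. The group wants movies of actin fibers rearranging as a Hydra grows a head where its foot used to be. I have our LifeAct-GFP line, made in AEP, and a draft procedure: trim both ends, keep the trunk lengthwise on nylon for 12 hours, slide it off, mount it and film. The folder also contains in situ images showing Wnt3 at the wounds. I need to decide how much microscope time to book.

I should test the parental stock beside Basel before booking anything. AEP can switch on Wnt genes after prolonged injury, just as Basel and 105 do, yet fail to build their ectopic heads. Those in situs therefore give me no assurance of anything to film.

The draft also needs another cut. After the 12 hours on nylon, I must discard the oral half, because its regenerating end would suppress an aboral head even in Basel.

I'll put both stocks through that corrected procedure and tally ectopic tentacles four days after wounding. Trimmed Basel trunks pierced crosswise for 12 hours will show whether my technique works, and pierced intact polyps will be my negatives. The strain difference rests on little evidence, all from crosswise wounds, so I need to see what our stock does when threaded.

If only Basel responds, I'll fix Basel pieces at intervals and stain them with phalloidin while we look into a live label for that background. The pilot frequency will tell me how many to prepare.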